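Does a mutation do only the job it was chosen for? Replacing one serine of phospholipase D1 with alanine should merely prevent phosphorylation. It reportedly eliminates resting activity as well, for reasons unknown, and the dead enzyme's silence makes phosphorylation seem all-important.

Yeast lacking the adhesin Flo11 are used to ask how smooth colonies differ in gene expression. They show far more changes than another smooth mutant does, possibly because Flo11 also signals. The mechanisms may differ, but each experiment charges two losses to one account.

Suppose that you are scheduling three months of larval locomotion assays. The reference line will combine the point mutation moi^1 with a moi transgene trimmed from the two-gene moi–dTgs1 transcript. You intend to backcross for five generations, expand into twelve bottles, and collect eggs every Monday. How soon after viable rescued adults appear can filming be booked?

This timetable treats repair of the named defect as repair of everything. Where functions have a part in common, a single lesion can reach further than its name implies. Moi is the recognized target, like phosphorylation or colony shape. The bystander is dTgs1, which moi^1 reduces to roughly half, possibly through their shared message. Viable adults will appear, but months of recordings would understate normal movement and could conceal defects in test animals.

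There is no need to change alleles, as one would with the enzyme. Restore both products, and book filming after these steps.

1. Build the line with a tubulin-driven genomic fragment containing intact moi and dTgs1.
2. Blot for dTgs1 in replicate samples of controls, mutants and rescues, collected before mutants die. Normalize to loading and then to controls.
3. Score wing expansion in all emerging adults, including any you would discard.
4. Confirm that larval contraction rates match wild type of the same background.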